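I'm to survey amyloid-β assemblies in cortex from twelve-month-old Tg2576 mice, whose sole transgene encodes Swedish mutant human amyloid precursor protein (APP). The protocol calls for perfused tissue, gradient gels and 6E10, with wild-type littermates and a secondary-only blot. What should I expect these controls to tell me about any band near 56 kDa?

I'd be recognising something by how far it travels, which lets a fellow traveller pass for it. Fungal metabolites do this on chromatography plates, running level with the hormone auxin.

The corresponding trouble on 6E10 blots is a band near 55 kDa that mutant human tau mice can give without any human APP, possibly through cross-reaction. In animals with both transgenes, wild-type lanes cannot say which is responsible, so a tau-only control is needed.

But that requires human tau, and my mice have none. They differ from their littermates by the APP transgene alone. I expect a band that needs 6E10 and is absent from littermates to depend on that transgene, with the usual work remaining to distinguish assemblies from APP fragments. I'll run the protocol as written, without a tau-only lane.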